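A peak near 40S on a sucrose gradient looks like an unfinished bacterial ribosome. Yet long, cold exposure to the cell-wall drug vancomycin can put a particle there too, possibly through lysis. True precursors are recognised partly by maturing once the drug is removed. When position is shared, behavior can reveal identity.

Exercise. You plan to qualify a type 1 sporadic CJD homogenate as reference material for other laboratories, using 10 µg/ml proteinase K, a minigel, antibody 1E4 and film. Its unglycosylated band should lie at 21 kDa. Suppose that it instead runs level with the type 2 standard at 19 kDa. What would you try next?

Solution. Running level shows only equal mobility, which different fragments can have. Like the 40S peak, this band may be something other than its position suggests, and relabeling the homogenate could waste a good reference. Limited evidence shows that at 5–10 µg/ml, 1E4 can give 19 kDa with type 1 or protease-sensitive abnormal PrP, probably by favoring a short, fragile fragment. This blot establishes no type, and a better gel won't help.

Test how the band behaves under more enzyme. Digest with 0, 5, 10, 25, 50 and 100 µg/ml for an hour at 37 °C, beside both known types and non-CJD brain. Read the band persisting above 25 µg/ml, where those controls are correct. If the material is type 1, 21 kDa should take over.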